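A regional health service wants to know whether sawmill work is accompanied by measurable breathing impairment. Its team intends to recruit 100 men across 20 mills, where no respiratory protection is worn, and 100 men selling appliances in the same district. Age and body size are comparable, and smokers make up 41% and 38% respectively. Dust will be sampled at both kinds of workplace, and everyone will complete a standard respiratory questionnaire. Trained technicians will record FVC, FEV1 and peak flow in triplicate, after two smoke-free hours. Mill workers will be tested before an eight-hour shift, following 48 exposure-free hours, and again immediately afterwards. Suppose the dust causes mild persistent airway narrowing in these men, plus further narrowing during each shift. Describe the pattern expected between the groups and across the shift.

We have two comparisons to draw, one between groups and one within each mill worker. First, could something besides dust separate the groups? Age and body size are comparable, and smoking differs by only three percentage points. Even if smokers averaged 10% lower FEV1, that would shift the group mean by roughly 0.3%, well short of a mild deficit of several percent. Earlier dusty jobs would have to be both common and concentrated in one group to matter, and nothing suggests that. Across the shift, each man is his own control.

Could we miss the effect instead? Affected men may leave the mills, and lung function tends to rise slightly from morning to afternoon. Both would probably shrink our differences without reversing them, so our estimates may be conservative. Meanwhile, the 48-hour break lets most acute narrowing resolve, and the smoke-free interval limits immediate cigarette effects.

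So we expect higher dust levels in the mills and more cough, phlegm, wheeze and breathlessness among their workers. Before the shift, they should have modestly lower FEV1, peak flow and FEV1/FVC than the salesmen, with FVC preserved or reduced less, although many will remain within normal limits. After the shift, FEV1 and peak flow should fall further, roughly by a few percent, with a smaller change in FVC. We therefore rank the salesmen highest, rested mill workers next and post-shift mill workers lowest. The first gap reflects persistent narrowing, and the second reflects the acute response.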